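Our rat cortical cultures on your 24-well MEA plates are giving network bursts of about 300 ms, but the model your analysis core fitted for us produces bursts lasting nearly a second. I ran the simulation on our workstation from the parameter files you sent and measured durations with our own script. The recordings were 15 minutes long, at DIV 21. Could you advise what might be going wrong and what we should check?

The likeliest cause is that the simulated and recorded bursts are being measured differently, although the fit itself could be at fault. The quickest check is to run both through your script with identical settings, then overlay their average population firing rates, aligned to burst onset and scaled to their peaks. Similar widths with a faint simulated tail point to measurement, while a clearly broader simulated peak points to the run settings or the fit.

- The detector may be counting tails or merging bursts. If the model outputs every neuron, it supplies far more spikes than your electrodes see, which stretches bursts under a fixed threshold or interspike interval rule. Subsample it to match your electrode count and firing rates. For both datasets, try 10 ms bins, boundaries at 10 to 20% of each burst's peak, and merging only across gaps under 100 ms.
- The simulation may be running differently on your workstation. Check the time step, units and simulator version, and confirm that no parameters have reverted to defaults. If the intervals between bursts are also about three times too long, suspect the conversion from steps to time.
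- If the model is a saturating GLM fitted with negative binomial counts, check that you aren't drawing Poisson counts. That can prolong bursts, apparently because it gives fewer of the runs of empty bins that help end them. Rerun with the original distribution and shape parameter to see how much of the gap closes.
- The fit may not have constrained duration. A model can match firing and burst rates while ending its bursts too slowly. The fix is a refit with duration and shape among the targets. As a test, strengthen adaptation or synaptic depression by about 20%, if the model has them, and watch burst spacing too, since it will also shift.

For each comparison, simulate 15 minutes after discarding the first minute, using three to five seeds. Also confirm that the files correspond to these wells at DIV 21, because burst duration changes as cultures mature.

If the gap remains, send us your script, the parameter files, your simulator version and spike times from one well and one simulation. Ask for a comparison with the core's original simulation, and a refit if that also gives long bursts.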